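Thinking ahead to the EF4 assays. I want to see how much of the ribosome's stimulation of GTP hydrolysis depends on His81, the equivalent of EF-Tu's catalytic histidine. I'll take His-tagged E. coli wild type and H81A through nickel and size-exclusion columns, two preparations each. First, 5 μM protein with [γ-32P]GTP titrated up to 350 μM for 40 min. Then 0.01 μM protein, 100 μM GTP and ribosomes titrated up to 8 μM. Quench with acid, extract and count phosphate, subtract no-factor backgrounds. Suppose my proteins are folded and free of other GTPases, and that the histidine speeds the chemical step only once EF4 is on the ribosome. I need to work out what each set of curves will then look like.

The GTP titrations should nearly overlap, while the ribosome titrations should separate sharply. Without ribosomes, both proteins should hydrolyse GTP slowly, with rates rising hyperbolically to similar plateaus. With ribosomes, wild type should climb towards a much higher turnover, while H81A should stay low, showing little or only residual stimulation.

This follows because His81 contributes nothing to the basal chemistry under my assumption. The ribosome positions it for catalysis, and extra ribosomes cannot replace the missing side chain.

Could H81A look inactive simply because it fails to bind GTP? That is unlikely, since the histidine lies in switch II, whereas binding depends mainly on the P-loop and guanine-recognition motifs. Affinity would have to fall enough to leave the protein largely empty at 100 μM GTP, and my first titration would reveal that as a strongly right-shifted curve.

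With matching basal curves, I can read the gap between the ribosome-saturated rates, after subtracting basal turnover, as the portion of stimulation that depends on His81.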